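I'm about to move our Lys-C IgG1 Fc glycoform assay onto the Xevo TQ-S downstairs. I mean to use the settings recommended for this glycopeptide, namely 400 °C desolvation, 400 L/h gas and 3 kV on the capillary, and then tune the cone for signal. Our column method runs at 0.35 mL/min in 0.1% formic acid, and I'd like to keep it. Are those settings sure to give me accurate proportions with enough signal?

They are a sensible start, but I can't count on them. They give negligible in-source fragmentation without costing sensitivity for the 4+ ion, monitored through m/z 138, at 0.15 mL/min in 0.02% TFA. There, heat, gas and to a lesser degree capillary voltage govern the sugar loss, while ordinary cone and offset tuning hardly affects it. My flow and additive both differ, and an unchanging profile across cone voltages wouldn't prove that the ions survive.

My readout will be F = D/(D + P), where P is a sialylated parent's area and D is the area of the form one sialic acid lighter at the same retention time. The native lighter form must elute separately. I'll also check for other losses.

I'll inject one digest in triplicate at the planned settings, with just cone and offset reduced, and with just heat, gas and capillary reduced. Persistently high F would suggest coelution or steps that were too small.

If losses are already negligible and signal is adequate, I'll keep the plan. Otherwise I'll tune whichever group lowers F, or both, while following parent signal.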